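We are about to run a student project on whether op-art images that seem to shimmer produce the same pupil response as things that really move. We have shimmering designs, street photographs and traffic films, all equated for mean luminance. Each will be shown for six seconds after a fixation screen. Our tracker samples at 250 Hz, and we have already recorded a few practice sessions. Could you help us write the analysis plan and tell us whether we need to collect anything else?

Make your primary outcome the mean pupil change across all six seconds. Many protocols remove the opening second or two to avoid the light reflex, but responses to equally luminous categories can differ after only 350-500 ms. An illusion may briefly narrow the pupil while films and photographs widen it. Starting late would inflate the illusion's score and could make these responses look alike.

1. For each trial, calculate score = mean diameter from onset to offset − mean diameter just before onset. Use this window for every stimulus type.
2. Overlay the category traces from your practice sessions. If you wish to exclude their shared beginning, start where they separate, which may be near 350 ms. Leaving it in costs little.
3. Fit diameter = a + b × time to the initial divergence, approximately 400-650 ms, and make paired comparisons of the slopes. A value below zero identifies constriction that recovery could cancel in the average.
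4. Specify secondary means for 0-2 and 2-6 seconds now, because a six-second average weakens brief effects. Publish the whole time course and say whether the conclusion survives removal of the first second. Look at uncorrected diameters wherever traces flatten, as there is little capacity for dilation near 8 mm.
5. Add a non-shimmering counterpart for each design, with similar luminance, colours and shapes. Match contrast and spatial frequency as closely as you can, since either could cause an early difference.
6. After recording, have everyone rate the motion in every design. For each image, compare those who saw shimmer with those who did not, and verify that they fixated equally well. This holds the physical image constant.

Treat the suggested times as provisional, because they have little evidence behind them. Your practice traces are the check, especially if the stimuli are brighter than the fixation screen, when reflex constriction may dominate for longer. Perception's role is also unsettled, so claim it only if steps 5 and 6 support it.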